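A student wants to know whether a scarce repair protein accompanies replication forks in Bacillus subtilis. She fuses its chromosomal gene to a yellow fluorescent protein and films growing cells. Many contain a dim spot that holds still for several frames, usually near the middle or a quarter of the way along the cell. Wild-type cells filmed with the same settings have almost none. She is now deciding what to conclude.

**Has she demonstrated binding?**
No. Unattached fluorescent protein can produce similarly placed, motionless spots in about three cells in ten, while wild type stays nearly blank.

**Which comparison would demonstrate it?**
Her fusion must repeatedly outscore a strain making only the fluorophore from the same expression signals. Reports of this background are mixed, so she must check it in her own Bacillus.

**What else does she need?**
Non-replicating cells test whether any excess depends on replication. Tagged fork proteins of known stoichiometry show how many bound copies she could have missed.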